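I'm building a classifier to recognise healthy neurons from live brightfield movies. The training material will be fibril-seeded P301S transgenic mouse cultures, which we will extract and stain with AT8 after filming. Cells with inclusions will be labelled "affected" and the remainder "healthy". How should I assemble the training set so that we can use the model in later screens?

Fix the labels first. In this culture model, extraction removes diffuse and punctate AT8 from inclusion-free cells, so your "healthy" class may contain affected neurons. That signal could be early pathology or a secondary response, so don't label it "damaged" either.

Labs report differing patterns, so stain seeded and unseeded replicates both ways. Take labels from unextracted AT8 only if it distinguishes the conditions in cells without inclusions. Failing that, label only inclusions. Film unseeded P301S cultures for your reference class, and admit neighbours only if their staining and function match.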